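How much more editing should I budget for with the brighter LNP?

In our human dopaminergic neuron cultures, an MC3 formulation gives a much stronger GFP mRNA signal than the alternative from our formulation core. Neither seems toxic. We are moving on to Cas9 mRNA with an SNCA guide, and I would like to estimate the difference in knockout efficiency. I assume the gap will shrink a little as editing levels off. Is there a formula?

No formula gets you there, and your data do not even establish which particle will edit better. A plateau would only compress the gap, whereas changing cargo can flip it, even from a severalfold lead. GFP is a single short mRNA. Your knockout needs a long mRNA and a little guide active in the same neuron, and a formulation may handle those quite differently.

Ask the core for small batches of both, containing Cas9 mRNA and your chemically modified guide in equal masses. Try 125 ng total RNA in 100 µL per 20,000 neurons, plus a lower dose, with three or more wells apiece. Wait about two weeks to sequence, since neurons accumulate indels slowly. Then calculate this at each dose:

Relative editing = mean indel fraction with MC3 / mean indel fraction with the alternative.

Check viability, and repeat with a new preparation and differentiation before committing. If batch variation covers the difference, take the gentler or cheaper option. Reversals are sparsely documented, so don't assume the dim one wins either.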